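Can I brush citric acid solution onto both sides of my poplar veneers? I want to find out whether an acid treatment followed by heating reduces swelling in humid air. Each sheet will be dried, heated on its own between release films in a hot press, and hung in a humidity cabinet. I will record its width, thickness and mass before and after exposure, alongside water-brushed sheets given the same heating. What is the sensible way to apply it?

The usual approach is to wet both sides, and its flaw appears when poplar sheets are pressed together with citric acid as their only binder. Two equally treated faces then delaminate severely, while a treated face bonds well to an untreated one. The failure has only been briefly observed, and it is unknown whether the acid's placement or its doubled quantity is responsible.

Your sheets, however, go through the press individually and stay separate in the cabinet. They have no joint to come apart, so neither explanation gives you a reason to leave a side bare. You are asking how treated wood responds to moisture, and even coverage suits that question.

Brush both sides alike, and weigh each sheet to record how much solution it takes up. Dry and heat the acid-treated and water-brushed sheets identically, and measure at the same marked positions before and after exposure. Calculate percentage swelling as 100 times the change in a dimension divided by its starting value, and compare the groups. Go ahead and treat both sides.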